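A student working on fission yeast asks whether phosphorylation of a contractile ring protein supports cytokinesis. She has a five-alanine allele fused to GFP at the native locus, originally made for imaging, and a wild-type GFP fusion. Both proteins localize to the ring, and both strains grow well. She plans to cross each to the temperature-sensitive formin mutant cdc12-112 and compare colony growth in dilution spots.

**Question 1. If only the five-alanine fusion worsened cdc12-112, could she blame the substitutions alone?**

She could not. Her control tests GFP on the normal protein, but GFP might alter the protein only when the five sites are also changed. Normal localization does not exclude this. Such an effect could even reverse her conclusion. In budding yeast, net1-6cdk with a TEV-9Myc tag reportedly aggravates mitotic exit mutants, while the same substitutions without the tag suppress them.

**Question 2. What should she do to get an interpretable answer?**

Above all, she should make an allele containing only the substitutions before she crosses anything. She amplifies the mutated region without GFP, inserts a counterselectable cassette such as ura4+ at the native locus of an untagged, ura4-deleted strain, and replaces it with the fragment by selecting on 5-FOA. If disrupting the gene impairs growth, she works in a diploid.

She sequences the entire gene to confirm all five sites and the native stop codon, because recombination can transfer a subset. She also checks that any known defect of the allele persists.

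Next she crosses to cdc12-112, germinates spores at a permissive temperature and genotypes them by PCR or sequencing. After confirming that cdc12-112 siblings remain temperature-sensitive, she spots tenfold dilutions of several independent doubles beside the singles. Plates below the growth limit reveal enhancement, and plates above it reveal suppression.

**Question 3. Must GFP be causing trouble, and how far can she take her result?**

GFP may well be harmless. The precedent is one allele in another yeast, supported partly by unpublished observations. She can check by comparing wild-type and five-alanine alleles, each with and without GFP, in cdc12-112 cells. Even the untagged result describes the substitutions, which may do more than block phosphorylation. Any claim about cytokinesis timing requires following dividing cells directly.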